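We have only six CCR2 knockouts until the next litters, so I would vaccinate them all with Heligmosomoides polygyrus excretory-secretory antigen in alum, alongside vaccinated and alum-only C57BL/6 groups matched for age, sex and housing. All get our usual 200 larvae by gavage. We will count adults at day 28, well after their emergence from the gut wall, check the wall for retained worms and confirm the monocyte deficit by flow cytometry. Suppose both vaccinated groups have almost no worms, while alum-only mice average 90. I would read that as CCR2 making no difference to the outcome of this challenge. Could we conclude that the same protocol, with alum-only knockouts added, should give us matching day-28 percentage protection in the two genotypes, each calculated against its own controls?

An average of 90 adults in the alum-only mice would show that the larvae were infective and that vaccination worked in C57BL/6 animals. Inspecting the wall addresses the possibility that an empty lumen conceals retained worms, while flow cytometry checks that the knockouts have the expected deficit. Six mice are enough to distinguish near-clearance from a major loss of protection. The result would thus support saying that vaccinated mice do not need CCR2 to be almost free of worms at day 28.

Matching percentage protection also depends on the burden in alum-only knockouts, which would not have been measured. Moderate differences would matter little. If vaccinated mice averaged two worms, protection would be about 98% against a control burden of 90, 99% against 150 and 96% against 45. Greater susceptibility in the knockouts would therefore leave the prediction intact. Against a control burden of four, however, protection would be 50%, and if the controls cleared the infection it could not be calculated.

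Nor could it be calculated if the controls died first. Day 28 lies well beyond emergence, when maturing worms breach the gut lining at many sites, so the design depends on that event being survivable without either CCR2 or vaccination. None of the three planned groups lacks both. Since monocyte-derived cells contribute to mucosal repair and antibacterial defence, a dose that is routine for wild types cannot be presumed safe for the fourth.

Knowing that the danger is real takes observation, as the stated facts go no further than suspicion. At this dose, CCR2-deficient mice given only adjuvant are liable to die or need culling with gut bleeding roughly 7 to 9 days after challenge, although vaccinated ones do well. The record is sparse and does not establish why.

The supposed result would therefore show clearance without CCR2 in vaccinated mice, but would not justify expecting a matching within-genotype percentage. The six should be used as proposed, with burdens compared between the vaccinated groups and protection expressed explicitly against the wild-type baseline. Any later addition of alum-only knockouts should begin with a few closely monitored animals, with criteria for euthanasia fixed beforehand and the intestines of casualties examined for blood. Survival should be reported beside the worm counts.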